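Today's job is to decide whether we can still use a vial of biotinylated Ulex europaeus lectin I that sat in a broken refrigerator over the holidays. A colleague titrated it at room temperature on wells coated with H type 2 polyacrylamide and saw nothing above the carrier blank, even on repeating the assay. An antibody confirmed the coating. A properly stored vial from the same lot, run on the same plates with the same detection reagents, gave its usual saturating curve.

Do I need anything more before believing this negative? A blank on a single carrier can mislead when nobody knows whether the protein accepts that presentation of the glycan. The sugar may stain well with an antibody and still be displayed in a way the lectin cannot use. If I were mapping an unfamiliar lectin, I would want an albumin conjugate, a run at 4°C and some natural material before calling anything a non-binder.

Here, though, the properly stored vial bound this very conjugate, on these plates, at this temperature. The protein and conjugate are a validated pair, so an unsuitable presentation cannot explain the flat curve. That reference also shows that the detection reagents worked. What differs between the wells is which vial the lectin came from, and a second carrier would not change my decision.

I will read the result as it stands. I will record that the warmed vial has no detectable activity in our assay, file both curves, discard it and order a replacement.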